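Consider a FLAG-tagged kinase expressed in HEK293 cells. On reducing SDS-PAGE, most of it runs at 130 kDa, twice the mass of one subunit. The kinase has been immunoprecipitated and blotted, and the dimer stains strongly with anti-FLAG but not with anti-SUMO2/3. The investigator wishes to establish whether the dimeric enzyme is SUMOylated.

The dimer must be converted to monomers before this can be decided. An assembly that withstands SDS can keep SUMO hidden even on the membrane, while leaving FLAG accessible.

Repeat the immunoprecipitation with N-ethylmaleimide (NEM) to protect SUMO conjugates, and divide the washed beads equally. Prepare one portion as before. Give the rest prolonged incubation in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C as unvalidated starting points. Using anti-FLAG, select the mildest treatment that converts nearly all dimer to monomer. The monomer must strengthen, since a fading dimer could simply mean lost protein.

Blot this sample beside the reference for FLAG and SUMO. Each attached SUMO adds roughly 15–20 kDa, so a singly modified subunit should run near 80–85 kDa. A SUMO band that emerges on dissociation and coincides with a FLAG band supports masking. Confirm it with a SUMO protease.

How often masking occurs is unknown, but a negative is informative only if dissociation succeeded and a SUMO-positive control was detected.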